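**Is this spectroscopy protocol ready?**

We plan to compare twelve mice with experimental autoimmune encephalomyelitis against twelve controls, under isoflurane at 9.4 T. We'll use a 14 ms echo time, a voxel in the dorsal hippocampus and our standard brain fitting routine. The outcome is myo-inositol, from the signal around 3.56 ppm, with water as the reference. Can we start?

**Best answer**

Naming a signal by its position can mislead when another compound sits at the same place, because the expected one collects both contributions. For that to matter much, the other compound must be plentiful. In lumbar spinal grey matter it is: glycine appears to dominate at 3.56 ppm, so an increase there in this disease is more plausibly glycine and doesn't prove gliosis.

Your voxel is in the hippocampus, though, where glycine relative to creatine is only about a quarter of the cord value. Myo-inositol remains the default assignment in forebrain.

Go ahead with the standard routine. Place the voxel consistently, apply your usual linewidth and fit-quality limits, and report the result as myo-inositol.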